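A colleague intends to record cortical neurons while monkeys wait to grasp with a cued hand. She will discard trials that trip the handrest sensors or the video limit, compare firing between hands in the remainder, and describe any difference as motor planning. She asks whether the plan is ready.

First try to decode the cued hand from continuous motion saved on accepted trials. Use a cross-validated linear classifier for each monkey, spanning cue and delay with a pre-cue reference, and compare against shuffled labels. Movements below a strict limit can reveal the hand, as is known so far for one macaque, and may produce tuning that resembles planning. If decoding is at chance, proceed. If it is higher, compare motion-matched trials with equally sized random subsets, and drop the planning claim for tuning that only matching eliminates.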